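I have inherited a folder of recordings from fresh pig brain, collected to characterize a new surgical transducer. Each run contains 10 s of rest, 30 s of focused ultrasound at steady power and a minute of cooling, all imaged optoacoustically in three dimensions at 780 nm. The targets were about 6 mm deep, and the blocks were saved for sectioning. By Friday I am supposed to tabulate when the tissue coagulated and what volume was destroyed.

The most damaged brain tissue need not gain the most signal. Heat raises the Grüneisen parameter, but coagulation adds scattering and probably deprives the center of light. I should expect the center to climb, crest and sink with the power still on, while its neighbors level off and perhaps overtake it. Searching for high values or a steepening rise could lose the very region I want. What I need is the place where the heating curve breaks.

First I will convert each voxel to (S − B)/B, with B its median during rest. Voxels that sink as soon as heating starts are probably limited-view artifacts, so those go. Those that climb before sinking must stay.

Next I will average within nested shells, using r = √(x² + y² + (z/h)²) from the focus. Here z follows the beam, and h is axial focal width divided by lateral width. I will try a thickness of 0.4 mm and go thinner if resolution and noise permit. The moment the innermost trace heads down is my probable onset.

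Then I will fit each shell with A(1 − exp(−t/τ)). The cooling minute has to be excluded, since undamaged tissue also loses signal then. A shell counts as lesioned if its rise is interrupted and R² is below 0.95. It must have cleared the noise too, because flat traces also fit badly. In a moving animal I would instead look for a minimum slope below −5% per second, but these blocks lie still.

My table will give V = (4/3)πhr³ at the inner and outer radii of the outermost lesioned shell. That range is coarse and may run small. The depth is within light's 1–2 cm reach, though vessels could distort the ellipsoid.

Experience elsewhere is mixed, and the timing lacks independent verification. I will confirm that unsonicated regions stay flat, then section the blocks to check that falling signal marks coagulation and to calibrate my cutoff.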